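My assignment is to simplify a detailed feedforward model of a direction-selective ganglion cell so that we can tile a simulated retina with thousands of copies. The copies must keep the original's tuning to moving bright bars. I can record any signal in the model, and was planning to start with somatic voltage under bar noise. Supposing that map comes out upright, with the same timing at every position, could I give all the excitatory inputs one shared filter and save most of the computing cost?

The shared filter would equalize the inputs' spatial profiles as well as their timing, and an upright map gives me no license to do that. In simulated ganglion cells, differences in input size or surround generate direction selectivity with no distinctive feature in the somatic map. Optimized center sizes alone give a subthreshold index of roughly 20%, almost what kinetics gives. I could erase the very tuning I am meant to preserve. Nor could I drop inhibition, since differences in its strength, size or kinetics leave no telltale feature either.

So I need a filter for each input before I merge any.

First I'll find the preferred direction with moving bars and set some motion responses aside for testing. Then I'll record each input separately under independent black or white bars, 20 µm wide, with an update interval between 20 and 200 ms. The bars will lie perpendicular to the preferred axis, with extra orientations to distinguish a larger field from an elongated one. I'll keep going until estimates from the two halves of the run agree.

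Next I'll average each input's responses after bar onset in 20 ms bins, taking kinetics from the central position and the spatial profile from the time of the peak. Regressing width, surround and timing on position along the preferred axis will show which properties are graded.

To learn which gradients matter, I'll first try summing the fitted inputs to predict the reserved motion responses. My index is ΣR(θ)cos(θ)/ΣR(θ), with R the peak response and θ the angle from the preferred direction. If the prediction matches, I'll equalize one property at a time and see how much selectivity goes. Should the excitatory fields prove alike, I'll turn to inhibition, synaptic weights and inputs that are already tuned.

The simplified cell will share only those properties that I can equalize without losing its tuning.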